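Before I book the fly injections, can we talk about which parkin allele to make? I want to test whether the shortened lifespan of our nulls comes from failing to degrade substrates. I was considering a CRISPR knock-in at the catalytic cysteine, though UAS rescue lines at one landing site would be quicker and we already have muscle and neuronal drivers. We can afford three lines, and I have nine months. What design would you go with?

I'd go with the knock-in. Lifespan is sensitive to expression level and genetic background, and overexpressed parkin can itself extend it, which makes UAS rescue harder to interpret.

My three lines would be two independent catalytic Cys-to-Ala isolates and a wild-type control made with the same editing strategy. The residue is C449 in fly parkin, equivalent to human C431, but check it against your isoform. Choose alanine because serine can trap ubiquitin as an oxyester. Use a removable eye marker for screening and leave the protein untagged, as tags can alter its activity.

Allow three months for injection, screening and marker removal, two to three for backcrossing, and three for lifespans. That is tight, so inject into your intended background if possible, start backcrossing the null now, and overlap your replicate cohorts. Test each allele over the null to limit recessive background effects, and keep stocks balanced because you should expect sterility. Use 100 to 150 flies per sex and genotype at 25°C, flipping every two to three days.

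If the mutant protein is present at normal levels and the flies die like nulls, lifespan probably requires ligase activity. If they live substantially longer, parkin probably has a noncatalytic role. Ligase dependence alone doesn't establish degradation, since ubiquitin also signals in other ways. Mammalian parkin can also repress transcription, and mutating this cysteine can disable that too, though this may not apply in flies. To get closer, blot for Marf accumulation, check that its mRNA is unchanged, and ask whether modest Marf knockdown, using existing RNAi stocks and your drivers, improves survival. Climbing and wing posture will give you an early readout. If candidate substrates' mRNAs rise in your nulls, consider intact parkin with a nuclear export signal to test whether cytoplasmic activity is enough, validating its export, level and activity in S2 cells first.

UAS is the better choice if you mainly want to know which tissue matters, or if nine months must include writing up. In that case, put wild-type, Cys-to-Ala and empty vector at one attP site and test them in the null with both drivers. Include driver-only and UAS-only controls, since leaky expression can rescue. Pick a second-chromosome site, because park is on the third and the crosses will be much easier.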